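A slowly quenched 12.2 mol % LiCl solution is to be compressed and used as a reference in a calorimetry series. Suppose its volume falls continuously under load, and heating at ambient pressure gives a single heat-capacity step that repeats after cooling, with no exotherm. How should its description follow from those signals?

Treat it as an ordinary concentrated glass. Heat capacity rises when molecules become mobile and falls when they arrest, so a repeatable step signifies a glass transition. Ambiguity arises when a compression step and exotherm resemble water's polyamorphic switch, as in hyperquenched 5.8 mol % LiCl, which apparently just relaxes. Results there vary by lab, so such samples need checking for a lower glass transition after pressure annealing, alongside diffraction during warming. Your reference has neither feature, leaving no apparent switch to explain. Read off its glass transition temperature as usual.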